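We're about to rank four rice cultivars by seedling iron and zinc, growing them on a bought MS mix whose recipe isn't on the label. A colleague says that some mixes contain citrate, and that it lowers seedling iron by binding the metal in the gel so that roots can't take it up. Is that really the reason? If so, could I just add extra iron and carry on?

That explanation is only a possibility, as how citrate acts is unknown. It therefore gives you no basis for correcting things with extra iron. What is known is that citrate lowers iron in 10-day Arabidopsis seedlings and can bring out a mutant's zinc deficit at that age. An effect that differs between genotypes in one plant is reason to check before ranking your rice on a shared medium.

Ask the supplier for the whole recipe, and look for ferric citrate as well as other citrates. If there is none, carry on with the mix.

If there is some, or you get no answer, try making standard MS from separate salts with Fe-EDTA. Give portions of a single batch 0, 50 or 100 µM citrate and set each to ph 5.7. Grow all four cultivars on these and the mix, express their metals relative to one reference cultivar, and test the cultivar-by-citrate interaction.

Keep the mix if those ratios hold. If it alone disagrees, investigate its other ingredients. If citrate shifts the ratios, report the cultivar comparison separately for each level.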